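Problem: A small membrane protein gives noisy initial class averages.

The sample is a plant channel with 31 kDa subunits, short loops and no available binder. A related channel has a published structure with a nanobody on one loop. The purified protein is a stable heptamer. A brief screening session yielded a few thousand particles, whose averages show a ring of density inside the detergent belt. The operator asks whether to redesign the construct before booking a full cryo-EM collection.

Assessment: Redesign is needed when a particle has too little ordered protein to align, as with a lone 30 kDa transporter hidden in a micelle. In that case it can pay to graft a relative's nanobody-binding loop and its supporting residues onto the target, then enlarge the nanobody with the universal Fab, NabFab. That attachment can be stiffer than a BRIL fusion, although the evidence is limited to one target.

Here, seven subunits make a particle of nearly 220 kDa. The assembly is what gets aligned, and it has ample mass of its own. Noisy averages are expected from so few particles, and the relative's nanobody is no reason to alter a native loop.

Action: Keep the construct and proceed with ordinary single-particle work. Choose squares with thin ice, check that both top and side views occur, and collect a full dataset. Classify the particles, build an initial reconstruction without symmetry, and impose sevenfold symmetry if the density supports it. Use nonuniform refinement to reduce the influence of the disordered detergent.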